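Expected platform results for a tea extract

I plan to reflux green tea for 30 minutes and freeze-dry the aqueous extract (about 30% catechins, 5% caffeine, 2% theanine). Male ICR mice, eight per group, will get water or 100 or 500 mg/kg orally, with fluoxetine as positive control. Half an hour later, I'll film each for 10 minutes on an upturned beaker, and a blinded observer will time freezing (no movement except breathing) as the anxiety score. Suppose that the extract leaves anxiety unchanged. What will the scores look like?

A mouse given this extract receives 5 mg/kg of caffeine at the low dose or 25 mg/kg at the high dose. Caffeine is absorbed quickly during the half-hour wait, so brain levels are near their peak when the animal is lifted onto the beaker, and they stay high throughout filming. The mouse finds the exposed height just as threatening as a control does, but adenosine receptor blockade makes it more inclined to turn, sniff, shift its feet and peer over the edge. Each movement stops the freezing clock, even with little room to walk.

This effect is likely to be large enough to matter. Roughly 5 mg/kg is mildly stimulating in mice, and 25 mg/kg is well within the range that markedly increases activity. The accompanying theanine, at 2 or 10 mg/kg, and the catechins might blunt stimulation, but complete cancellation is unlikely. A blinded observer would faithfully record the extra movement as less freezing.

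The likeliest result is therefore high freezing with water, a small or undetectable reduction at 100 mg/kg and a clearer reduction at 500 mg/kg, resembling dose-dependent anxiolysis despite unchanged anxiety. Fluoxetine may also reduce freezing, although its acute effects vary, and that would not validate the extract's score. Activity should be measured in a familiar cage 30 to 40 minutes after dosing, with caffeine-matched and decaffeinated-extract groups added. An anxiety claim would need support from a measure that increased movement alone cannot improve.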